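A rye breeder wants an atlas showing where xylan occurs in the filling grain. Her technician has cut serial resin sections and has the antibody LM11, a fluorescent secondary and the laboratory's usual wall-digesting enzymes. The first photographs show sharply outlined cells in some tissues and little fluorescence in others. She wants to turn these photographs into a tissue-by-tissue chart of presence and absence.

Begin with what makes a wall fluoresce. LM11 must reach a stretch of xylan backbone and bind it. As a rough model:

Signal ≈ background + imaging gain × xylan present × fraction accessible.

A dark wall can therefore lack either xylan or access. Because accessibility differs between neighboring tissues, no single correction can rescue the photographs.

Access is restricted by arabinose side groups, surrounding polymers and probably acetyl esters. Arabinofuranosidase removes only the first obstacle, so it can brighten one tissue while leaving the next falsely empty. In differentiated oat, the three or four layers below the aleurone need alkali to label strongly. This rests on qualitative imaging, and rye needs its own check. The procedure follows from these obstacles.

1. Open the packed wall with 2 M urea for 30 minutes, then rinse thoroughly in PBS.
2. Cleave esters with NaOH, initially 0.1 M for 30–60 minutes at room temperature. Vary strength and duration, keeping the mildest combination at which signal levels off with sections whole and attached.
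3. Distinguish the obstacles by giving neighboring sections arabinofuranosidase, buffer alone or, for mixed-linkage glucan, lichenase.
4. Protect the antibody by washing to neutrality, using about three five-minute PBS changes. Block in 1% BSA in PBS for 30 minutes.
5. Add LM11 in that blocker for at least an hour at room temperature and overnight at 4 °C. Wash and apply the secondary.
6. Hold imaging gain and exposure constant, and compare each tissue across treatments.
7. Verify that newly exposed signal disappears with xylanase and, separately, with antibody preincubated with wheat arabinoxylan.

Build the chart from the alkali sections, repeating the comparison at every age. The accessible fraction remains unknown, so intensity cannot give xylan quantity. Nor does a gain establish acetylation, since NaOH also breaks ferulate esters and loosens walls.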